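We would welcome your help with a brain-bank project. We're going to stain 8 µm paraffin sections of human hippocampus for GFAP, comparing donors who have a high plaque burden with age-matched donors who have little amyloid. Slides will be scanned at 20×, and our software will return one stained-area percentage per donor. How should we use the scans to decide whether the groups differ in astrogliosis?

Keep that percentage, but add the percentage occupied by large GFAP-positive clusters. In mice with heavy plaque loads, the first can sink below control values while the second climbs. The mouse evidence is mixed between laboratories, so regard this as a hazard to look for in your donors.

1. Process both groups together, conceal their identities and outline matching hippocampal subfields.
2. Measure total coverage with one fixed threshold.
3. Delete small objects from that very mask and divide the remaining area by the subfield's area. The mouse cutoff of 1400 µm² applies to 40 µm DAB sections at 10× and may not suit yours. Choose a provisional cutoff on coded scans that separates clusters from isolated cells.
4. Halve and double the cutoff, and try three similar thresholds. If the group difference reverses, review overlays and try improving the segmentation or staining.
5. Co-stain for amyloid before attributing clusters to plaques.

Present both measures per donor and subfield. Count a stable increase in clustered coverage as evidence of focal astrogliosis, even if the overall percentage fails to rise.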